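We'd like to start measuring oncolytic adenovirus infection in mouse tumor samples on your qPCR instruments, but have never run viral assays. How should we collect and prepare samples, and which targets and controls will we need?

Start with a probe assay for viral genomes, targeting hexon or E4, plus a single-copy mouse reference such as Tfrc, and an RT-qPCR assay for E1A. Confirm that your construct retains the targets.

Collect tumors a few hours after dosing for an input baseline, then around days 2, 4 and 7, using clean tools for each. Snap-freeze and homogenize the whole tumor, since infection is patchy, and reserve some for RNA. Column-extract about 20 mg and run 50 to 100 ng DNA in triplicate.

Include standards from 10 to 10 million copies in mouse DNA, aiming for 90 to 110% efficiency, plus untreated tumor, extraction blanks, no-template wells and an inhibition spike. Report copies per microgram.

Genomes alone don't prove entry or replication, and replication is usually poor in mouse cells. For active infection, measure E1A and hexon transcripts in DNase-treated RNA with no-reverse-transcriptase controls. Judge entry by E1A, since infection can stall early, leaving hexon and any reporter undetectable.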